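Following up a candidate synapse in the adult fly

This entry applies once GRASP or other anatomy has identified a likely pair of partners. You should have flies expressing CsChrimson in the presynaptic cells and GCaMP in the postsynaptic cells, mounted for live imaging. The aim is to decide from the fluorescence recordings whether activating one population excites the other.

The customary test uses saline alone, which can miss connections that ongoing inhibition suppresses.

1. Record dendrites at the contact in carbogenated saline, because axons may give ambiguous signals. Deliver four 5 s trains (40 Hz, 10 ms pulses), separated by 20 s.

2. **If nothing happens, apply 150 µM picrotoxin with 50 µM CGP54626 for 15 minutes and restimulate in the drugs.** This blocks GABA-A, GABA-B and glutamate-gated chloride receptors, whereas changing the pulses leaves inhibition intact. Skip this if the connection itself uses those receptors.

3. Repeat with picrotoxin raised to 300 µM, which may strengthen the response. The recipe derives from one connection, so check both doses.

4. Treat retinal-free or driverless controls identically, and require stimulus locking, because the drugs provoke activity in unconnected cells too.

5. Compare per-fly integrated ΔF/F by Mann-Whitney tests with Holm correction. Use about 10-20 flies per group, matched for sex and mating state, since both can affect responses.

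6. Present treated and untreated results together. An unmasked response supports a suppressed pathway, possibly indirect, while its absence cannot rule one out.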